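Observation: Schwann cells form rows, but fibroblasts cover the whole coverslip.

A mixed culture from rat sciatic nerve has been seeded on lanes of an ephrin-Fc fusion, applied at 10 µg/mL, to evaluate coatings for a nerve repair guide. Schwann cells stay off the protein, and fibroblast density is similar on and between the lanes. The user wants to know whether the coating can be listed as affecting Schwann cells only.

Test about 50 µg/mL before listing it that way. Enough protein to deflect one cell type may be too little to immobilize another, leaving responsive cells evenly spread. Run both concentrations side by side, each against Fc lanes with equal molarity and clustering antibody, and measure densities by cell type. Fibroblasts collecting only on the stronger ephrin lanes indicate a missed response, and tracking live cells will show whether they halt. The fivefold step is borrowed from sparse evidence in neurons, so report any negative result with the concentrations tested.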